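Phosphate-sensitive gels are meant to show how much of a protein a kinase has modified. I read that substrate made in E. coli can arrive already phosphorylated, probably by the bacterium, so the kinase gets credit for work it never did.

Wheat mappers locate DNA markers using lines that lack chromosome ends. One standard line retains markers it should have lost, possibly on another chromosome, so they get placed too near the centromere. In both cases, a trusted starting material supplies part of the result.

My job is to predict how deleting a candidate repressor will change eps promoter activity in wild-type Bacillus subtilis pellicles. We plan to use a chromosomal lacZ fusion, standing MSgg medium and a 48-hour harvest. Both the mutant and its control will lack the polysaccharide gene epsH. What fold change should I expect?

My trusted material is the epsH stock, and anything peculiar to it will be booked to the repressor. Unlike pre-existing phosphate, though, an interaction between mutations can't be subtracted as a baseline. As with the wheat, I need another line.

In static Vibrio fischeri, deleting the regulator LitR about doubles a polysaccharide promoter's activity when a synthesis gene is missing from both strains, yet does almost nothing otherwise. Nobody knows why, so for Bacillus I can only suspect distortion, of unknown size and direction.

I won't forecast a wild-type number from these strains. I'll grow matrix-intact control and mutant as standing pellicles, disperse whole cultures, and take their ratio as the effect, checking against total protein if clumps persist. The epsH pair will run alongside to test for genetic interaction. Only if the two ratios agree closely will I rely on it.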